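Simulated digestion is meant to show how much of an oily medicine's drug stays in the gut's watery phase. With some formulations, that amount collapses minutes after enzyme is added, possibly because digestion products briefly overwhelm the fluid, and then partly recovers. The last sample understates the collapse.

Tracking small clots in rat brains has a similar weakness. The clots reach vessels and plug them, but can be removed, by an unknown route, before a next-day examination. Both methods start a process and risk inspecting it only after much of it has been undone.

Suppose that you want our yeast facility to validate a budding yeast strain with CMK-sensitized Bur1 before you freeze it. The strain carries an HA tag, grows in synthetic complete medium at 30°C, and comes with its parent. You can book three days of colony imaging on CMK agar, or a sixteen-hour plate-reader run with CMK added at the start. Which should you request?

In the plate reader, the drug starts the process, and the fitted growth rate is the late inspection. Phosphorylation can drop within 15 minutes yet be returning by 60–90, probably as cells replace kinase and free CMK diminishes. A sound strain could be reported as insensitive.

Request imaging. The earlier examples call for prompt sampling, but here agar itself can prolong the effect for days. We spot density-matched threefold dilutions on 10 µM CMK and 0.1% DMSO, far enough to separate colonies. Your strain passes if CMK suppresses it and spares the parent. Results elsewhere are mixed, so check your own strain before relying on liquid treatment: add 20 µM CMK and blot a substrate at 0, 15, 60 and 90 minutes.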